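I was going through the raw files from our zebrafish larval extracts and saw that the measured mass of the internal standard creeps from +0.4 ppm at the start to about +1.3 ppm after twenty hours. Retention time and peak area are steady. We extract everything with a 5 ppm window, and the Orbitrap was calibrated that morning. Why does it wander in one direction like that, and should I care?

That's normal drift, and with a 5 ppm window you needn't worry about it.

The usual cause is temperature. Small changes in the analyser and its high-voltage electronics shift the ion frequencies that are converted to mass. Because the room and instrument warm or cool over hours, the error creeps one way instead of scattering. Steady retention time and area suggest everything else is behaving.

Keep the data and your usual calibration schedule. For longer runs, a lock mass on a reliable background ion will remove most of the creep. I'd only recalibrate early if it approached 3 ppm, and check the room temperature if that kept happening.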